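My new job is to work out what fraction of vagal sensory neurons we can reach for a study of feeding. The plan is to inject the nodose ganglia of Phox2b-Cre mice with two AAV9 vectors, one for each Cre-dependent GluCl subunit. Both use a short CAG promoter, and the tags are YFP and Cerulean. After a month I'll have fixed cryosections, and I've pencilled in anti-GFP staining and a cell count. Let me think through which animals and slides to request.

The detail that matters is the pair of short-CAG, Cre-dependent GluCl vectors. Given intrathecally to Nav1.8-Cre mice, they produce working channels but tag staining too faint for easy counting in fixed dorsal root ganglia. My ganglion, route and Cre line all differ, so I should check for this without assuming it. Each neuron might make little protein, or fixation and autofluorescence might mask a thin membrane signal. Neither explanation is established.

So I need uninjected mice and injected Cre-negative mice as well as the main group. Above all, I must put adjacent sections aside RNase-free, so that a poor stain doesn't cost me the count.

First I'll stain a few injected Cre-positive and uninjected sections, image them identically and plot each neuron's intensity. Is there a distinct positive group? Do the others match uninjected tissue? Does the count hold when I nudge the threshold? Three yeses mean the antibody will do, though the faintest cells may escape me. A no tells me only that the stain isn't countable, and says nothing about why.

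In that case the spare slides go to RNAscope. I'll pretreat with hydrogen peroxide and protease, hybridise the eGFP probe (Cat. No. 400281, which also detects my two tags) for 2 hours at 40°C, amplify, and develop with TSA Vivid 520. Matching sections get a negative-control probe, and a neuron must exceed their mean intensity plus two standard deviations to count.

Whichever readout I use, the injected Cre-negative ganglia get the same scoring to reveal leak. Under a tenth of neurons is the RNAscope expectation in dorsal root ganglia, but mine could differ.

I'll label the result "percentage positive for tag mRNA", since the probe sees either subunit and channels need both. I won't claim better accuracy, which hasn't been demonstrated. I'll request all three groups today, and count by RNAscope unless the antibody passes.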